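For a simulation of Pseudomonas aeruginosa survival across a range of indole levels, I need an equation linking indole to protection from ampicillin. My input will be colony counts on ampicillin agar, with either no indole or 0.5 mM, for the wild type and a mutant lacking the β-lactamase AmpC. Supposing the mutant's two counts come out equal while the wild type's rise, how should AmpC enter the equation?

Best answer: Most modellers would multiply the protection term by AmpC activity, but that forces the mutant's protection to zero everywhere. P. aeruginosa lacking ampC is unprotected on ampicillin agar at one indole level and protected at another.

Collect a curve first. Adjust ampicillin until both strains are similarly and heavily inhibited but countable. Use 0, 0.25, 0.5, 1 and 2 mM indole, pairing every plate with an ampicillin-free one. Calculate survival as treated colonies divided by untreated colonies. If indole repeatably improves mutant survival anywhere, give your equation a protection term that persists without AmpC.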